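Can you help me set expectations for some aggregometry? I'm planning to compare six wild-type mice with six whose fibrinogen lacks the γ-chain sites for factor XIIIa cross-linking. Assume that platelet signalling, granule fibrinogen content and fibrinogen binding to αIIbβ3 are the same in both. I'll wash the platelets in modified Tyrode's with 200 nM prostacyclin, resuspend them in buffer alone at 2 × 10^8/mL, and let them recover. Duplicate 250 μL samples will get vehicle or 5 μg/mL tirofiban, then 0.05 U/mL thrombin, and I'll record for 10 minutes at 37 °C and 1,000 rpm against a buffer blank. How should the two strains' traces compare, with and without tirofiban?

Aggregation depends on fibrinogen bridging activated αIIbβ3, and the signalling, fibrinogen supply and binding involved are all assumed equal between strains.

The one plausible complication is that thrombin also generates fibrin and activates factor XIII, potentially exposing the mutation. To alter the traces, cross-linked fibrin would have to contribute substantially to clumping. Washing removes plasma fibrinogen, however, and none is added back. Granule release supplies roughly 5 to 20 μg/mL at most, against about 2,000 to 3,000 μg/mL in plasma. That supports bridging at platelet surfaces but is unlikely to form a bulk clot. Mutant fibrin also still polymerises, and cross-linking mainly strengthens existing fibres, which light transmission barely registers. Thrombin is therefore unlikely to create or conceal a meaningful difference.

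The two strains should give essentially overlapping traces. With vehicle, both should show brief shape change followed by aggregation of similar slope and extent, perhaps roughly 50 to 80%, depending on thrombin potency and platelet recovery. Tirofiban at 5 μg/mL, about 11 μM, should suppress aggregation strongly and equally in both, leaving shape change and at most a small residual rise in transmission.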